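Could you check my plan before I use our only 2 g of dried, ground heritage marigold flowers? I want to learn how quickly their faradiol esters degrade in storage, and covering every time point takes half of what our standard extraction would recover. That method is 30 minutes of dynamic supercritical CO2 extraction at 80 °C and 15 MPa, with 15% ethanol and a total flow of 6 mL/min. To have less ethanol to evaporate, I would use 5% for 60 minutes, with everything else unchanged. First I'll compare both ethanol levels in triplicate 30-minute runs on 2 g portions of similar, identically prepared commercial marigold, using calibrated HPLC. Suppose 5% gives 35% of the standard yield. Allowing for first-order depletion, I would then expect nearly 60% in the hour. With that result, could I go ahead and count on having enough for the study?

Your arithmetic holds under its assumption. If each half hour removes 35% of what remains, an hour gives about 58% of the standard yield. Triplicates and calibrated HPLC should make the 35% reasonably secure, and identical preparation limits differences in grinding and moisture between the two marigolds. Extra time at 80 °C is a smaller concern in CO2 with little oxygen present, especially as dissolved esters are continually swept out.

But do the esters left after 30 minutes behave like those already collected? Ground plant material often releases an exposed fraction quickly, while the remainder sits inside intact cells or is adsorbed to the matrix. Ethanol helps swell that matrix and displace bound compounds, so lowering it can reduce how much is accessible as well as how fast it emerges, although labs report mixed results on whether weaker conditions level off at a lower yield. That is a real possibility at 80 °C and 15 MPa, where CO2 has a fairly low density and is a weak solvent for such large molecules.

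Your pilot would read 35% whether extraction was still going steadily or had nearly stopped after ten minutes. To reach half the standard yield, you need another 15 percentage points in the second half hour, and your model predicts 23. If the easy fraction is exhausted and the tail supplies only 5 or 10, you finish at 40 to 45% and cannot cover your time points without extracting again. I can't tell which curve you have, and neither can replicates that all stop at 30 minutes.

A full hour on the commercial flowers would test this, but consider what you stand to gain. Taking the percentages as fractions of pumped volume, the standard run uses 27 mL of ethanol and yours uses 18 mL, because it lasts twice as long. You would save just 9 mL, a few minutes of evaporation.

So I wouldn't count on having enough from that result. Extract the heritage flowers with the standard 15% method for 30 minutes, which should give you about twice what you need.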